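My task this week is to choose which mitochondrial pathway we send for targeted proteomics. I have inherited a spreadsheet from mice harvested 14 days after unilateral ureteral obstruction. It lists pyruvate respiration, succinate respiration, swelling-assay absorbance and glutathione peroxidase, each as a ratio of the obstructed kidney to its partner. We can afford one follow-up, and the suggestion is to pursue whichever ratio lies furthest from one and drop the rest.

Before ranking anything, I have to think about the denominator. The partner kidney's mitochondria can be substantially impaired by day 14, so a ratio near one might mark a process that failed on both sides. Succinate respiration and baseline absorbance could be discarded for exactly that reason. Meanwhile, glutathione peroxidase could top the ranking just because it rose in the partner. This spreadsheet ranks asymmetry, and we want to follow up injury.

No reanalysis will recover the missing baseline. Nor can I borrow a correction factor, because the evidence is limited and the shift varies by endpoint.

I will ask for a new obstruction cohort with concurrent sham-operated mice before we spend the proteomics budget. I will process obstructed, partner and sham kidneys together at equal protein concentration and keep the absolute readings. For every endpoint, I will estimate each side against sham, plus the paired difference, with confidence intervals. Then I will choose the pathway using obstructed versus sham, and save tissue from all three groups. Until then, ratios near one stay marked as unresolved.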